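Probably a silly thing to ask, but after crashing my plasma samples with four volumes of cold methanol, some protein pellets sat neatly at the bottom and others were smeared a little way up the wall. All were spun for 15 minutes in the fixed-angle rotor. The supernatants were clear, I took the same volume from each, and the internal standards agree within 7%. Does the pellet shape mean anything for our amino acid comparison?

No, the pellet shape shouldn't affect your comparison. A fixed-angle rotor drives protein against the outer wall, and how far it slides down varies with the clumping and the tube surface. Clear supernatants and internal standards within 7% indicate a consistent preparation, so carry on with the analysis.

Next time, load the tubes with their hinges facing outward, so the pellet always forms on that side and you can pipette from the other.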